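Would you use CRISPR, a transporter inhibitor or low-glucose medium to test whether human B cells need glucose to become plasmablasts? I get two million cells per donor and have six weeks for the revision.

I'd use low-glucose medium. It tests the nutrient directly and fits your cell numbers and deadline. CRISPR could consume most of both, and other transporters may compensate for losing GLUT1.

Use glucose-free RPMI with 10% dialyzed FBS, adding glucose back to 10, 2, 0.5 and 0 mM. Include your usual medium to check that dialyzed serum supports differentiation. Seed 30,000 to 50,000 CellTrace-labeled cells per round-bottom well in triplicate. Keep your manuscript's stimulus, or use CD40L with 50 ng/mL IL-21. Measure glucose in spent medium, since the low doses can run out.

Around day six, measure CD27-high CD38-high cells, viability and absolute counts, and save supernatants for immunoglobulin ELISA. Reviewers will ask whether the cells simply died or stopped dividing, so compare differentiation within matched divisions. Also withdraw glucose on day three in one arm and restore it in another to separate early activation from later differentiation. All this takes about a million cells.

Pilot one donor in the first two weeks, then run four or five in overlapping cultures, leaving the last week for analysis.

If your claim concerns transport, add a BAY-876 titration, roughly 10 nM to 1 µM, as supporting evidence for GLUT1. Some other inhibitors, such as WZB117, can lower respiration in T cells even at low doses. This varies and may not apply to B cells, so check that whichever drug you use spares oxygen consumption in glucose-free medium with glutamine. I'd only attempt CRISPR if the reviewer explicitly demands genetic evidence and B cell editing already works in your lab.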